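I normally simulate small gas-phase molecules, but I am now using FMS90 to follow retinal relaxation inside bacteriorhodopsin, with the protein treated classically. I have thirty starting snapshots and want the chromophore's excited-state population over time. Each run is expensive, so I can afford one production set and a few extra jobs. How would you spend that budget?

Spend the first extra jobs on pilots with a low csthresh. Plot their nonadiabatic coupling magnitudes and put the production threshold where the peaks begin to rise. This is likely to be your most influential spawning setting.

Next, take a few snapshots and run each, with unchanged momenta, at omax 0.4 and 0.6. That interval has little validation behind it, so your protein deserves its own check. If the populations agree, use 0.5 for production. Otherwise, compare accepted spawn counts and rejection reasons first.

Do not pay for a supposedly superior run at 0.9. Although omax caps a back-propagated child's overlap with the existing basis, it also sets how strongly that child must overlap its parent at birth. High values lose useful children through the parent requirement, while values near 0.1 lose them through the cap. You could mistake the resulting slow relaxation for an effect of the protein, and energy conservation would not expose the mistake.

Throughout, retain the optimized Gaussian widths and limit poptospawn to 0.01.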